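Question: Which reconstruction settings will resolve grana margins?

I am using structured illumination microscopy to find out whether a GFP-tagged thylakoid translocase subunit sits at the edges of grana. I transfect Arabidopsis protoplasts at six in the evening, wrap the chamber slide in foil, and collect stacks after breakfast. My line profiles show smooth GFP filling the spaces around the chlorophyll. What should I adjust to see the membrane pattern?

Best answer: Take off the foil first. Your fusion may really be in the stroma, which no reconstruction can fix. Darkness permits import but can halt the onward trip to thylakoids.

Raise plants on a reversed 12-hour cycle so their day covers your night. Give one transfected slide 12 hours of their usual growth light at 22 °C, with a wrapped twin beside it. If light shifts the fusion onto chlorophyll while a soluble stromal marker stays put, do your fine mapping in lit cells. Keep the twin, since this behavior is established for only one protein.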